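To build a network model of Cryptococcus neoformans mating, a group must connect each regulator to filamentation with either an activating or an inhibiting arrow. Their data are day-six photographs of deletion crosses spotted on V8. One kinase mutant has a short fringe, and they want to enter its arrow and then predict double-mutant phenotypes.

Every prediction inherits the arrow's sign. A fringe accumulates over the whole response, so an early, brief response can resemble a weak one. A repressor mutant may therefore filament by about 8 hours yet finish behind.

To separate these cases, spread diluted, count-matched crosses on V8-coated slides and count interior filaments per cell near 8, 18 and 44 hours. Draw inhibition if the mutant starts sooner and makes more than wild type, and activation for the converse. Experience across labs is mixed, so verify the sign here by overexpression.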